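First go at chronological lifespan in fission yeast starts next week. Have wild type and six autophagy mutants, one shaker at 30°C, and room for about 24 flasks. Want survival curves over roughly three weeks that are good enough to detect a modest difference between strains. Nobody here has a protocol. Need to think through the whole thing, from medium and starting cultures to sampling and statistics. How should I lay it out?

I'd run seven strains with three independent cultures each and measure survival by colony counts. Use the three spare flasks for extra wild types, since every comparison depends on that strain.

- Use matched backgrounds and one heterothallic mating type, because h90 strains sporulate. Prototrophs are best, as auxotrophy alters survival, particularly in autophagy mutants.
- Streak from frozen stocks this week, and start each flask's preculture from a separate colony.
- Use one batch of YES with 3% glucose, adding the glucose after autoclaving. Cultures can lose most viability within a week in this medium. EMM generally gives longer survival, so choose it if your strains are prototrophic and you want curves spanning the full three weeks.
- Inoculate 25 mL in 125 mL flasks at OD600 0.1 and shake at 200 rpm. Randomise positions, weigh the flasks, and replace evaporation with sterile water.
- Call it day zero when OD stops rising, usually after two to three days. Sample daily for the first week, then every two or three days until survival falls below 0.1%.
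- Vortex, remove 100 µL, and dilute tenfold in series. Spread 100 µL of two or three dilutions on YES, starting around 10⁻⁴ and 10⁻⁵ and adjusting as cells die. Count after four days at 30°C, rechecking for late colonies.

Budget 50 to 70 plates per time point. If that's too many, dilute in a 96-well plate and count replicate 10 µL spots, accepting some loss of precision.

Normalise each flask to its own day zero and plot log survival. Choose one summary beforehand, such as time to 10% survival, and compare mutants with wild type using ANOVA and Dunnett's test, with the flask as the replicate. Three flasks will reliably reveal only large effects, so plan on two or three runs for modest ones, with run as a blocking factor.

If counts rebound late, check for contamination, but it is often survivors regrowing on nutrients from dead cells, so end that curve there.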